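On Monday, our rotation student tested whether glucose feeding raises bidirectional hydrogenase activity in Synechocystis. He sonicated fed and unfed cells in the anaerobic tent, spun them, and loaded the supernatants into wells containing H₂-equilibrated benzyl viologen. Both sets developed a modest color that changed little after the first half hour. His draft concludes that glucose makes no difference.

That conclusion is premature, because unprocessed supernatants can run slowly and quit early even in the tent, possibly hiding a difference. He should repeat the experiment with extracts that are first desalted into oxygen-free buffer and then supplemented with fresh reduced glutathione at 2.5 mM. This pairing can give about double the top rate and extend the reaction to hours. How much it helps varies by preparation, so he should carry along an untreated aliquot and one that is only desalted. He can then judge glucose from the fully treated samples.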